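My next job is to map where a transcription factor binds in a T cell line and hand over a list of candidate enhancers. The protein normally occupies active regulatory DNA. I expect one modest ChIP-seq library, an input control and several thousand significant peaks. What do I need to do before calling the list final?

I can't rely on significance alone. For ETS1 in Jurkat, roughly a quarter of peaks under 1% FDR miss a primary T cell DNase map, and these, almost all distal, largely fail qPCR. My factor also likes open chromatin, so I should check. I'll find a map and assay about ten distal peaks outside it and ten inside, in two new ChIPs. I'll match their scores, since outside peaks might just be weak. If success tracks score in both sets, I'll raise the threshold. If only inside sites validate, I'll filter on accessibility.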